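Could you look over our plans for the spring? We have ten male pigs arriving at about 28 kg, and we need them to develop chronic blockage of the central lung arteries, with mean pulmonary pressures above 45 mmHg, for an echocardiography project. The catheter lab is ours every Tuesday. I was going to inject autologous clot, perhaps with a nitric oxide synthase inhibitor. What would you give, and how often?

Clot will dissolve, so drop it and the inhibitor. Use only size 0 silk in 15 cm strands, which plug large arteries durably. Flush them singly with saline, usually 15–30 per visit. Over three Tuesdays, treat left, right, then left, sparing the right cranial lobe. Stop above mean pulmonary pressures of 40, 45 and 50 mmHg respectively, or sooner for falling output, complete occlusion or systemic mean below 60. Expect roughly 50 mmHg four weeks afterward, and some deaths. Evidence is slim, so confirm your first pigs angiographically.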